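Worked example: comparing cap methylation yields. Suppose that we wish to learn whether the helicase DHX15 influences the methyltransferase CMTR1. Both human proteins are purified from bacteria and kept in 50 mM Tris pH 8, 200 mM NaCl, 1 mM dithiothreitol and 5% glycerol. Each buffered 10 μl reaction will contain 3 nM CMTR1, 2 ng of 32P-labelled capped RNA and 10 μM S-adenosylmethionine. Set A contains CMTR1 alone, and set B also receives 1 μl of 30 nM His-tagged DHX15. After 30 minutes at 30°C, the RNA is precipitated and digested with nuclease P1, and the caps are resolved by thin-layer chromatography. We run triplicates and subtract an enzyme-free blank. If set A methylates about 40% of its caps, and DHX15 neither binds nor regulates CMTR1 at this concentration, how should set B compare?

Set B differs from set A by both the added protein and the buffer that carries it. One microlitre in ten contributes 20 mM NaCl, 5 mM Tris, 0.1 mM dithiothreitol and 0.5% glycerol. In an already buffered reaction, only the salt deserves much thought, because it can weaken binding to RNA. A large change in yield would require unusually steep salt dependence, however, and a shift of a few percentage points is more plausible.

Extra protein could also protect dilute CMTR1 from adsorption to the tube, or compete for its substrate. Yet DHX15 reaches only 3 nM, roughly 3 ng per reaction, which is hundreds of times less than a usual dose of carrier protein. Sequestering much RNA at that concentration would require very tight binding that also covered the cap. Neither effect is likely to be appreciable.

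Set B should therefore methylate about 40% of its caps, matching set A within ordinary assay scatter. That yield leaves room to see either stimulation or inhibition, so the agreement would be informative. Adding 1 μl of storage buffer to set A is an easy refinement, but it does not change the prediction.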